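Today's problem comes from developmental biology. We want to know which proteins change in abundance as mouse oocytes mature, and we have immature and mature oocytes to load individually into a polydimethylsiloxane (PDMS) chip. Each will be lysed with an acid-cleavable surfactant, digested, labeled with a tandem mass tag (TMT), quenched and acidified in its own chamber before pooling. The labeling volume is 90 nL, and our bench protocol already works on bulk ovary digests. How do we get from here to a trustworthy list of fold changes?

Those fold changes depend on every oocyte's peptides reaching the pool, so look first at the quench. At the bench you would use hydroxylamine and then formic acid. Inside PDMS, that sequence can produce bubbles and darken the channels. If a bubble displaces sample or blocks an outlet, you could mistake poor recovery for low abundance. Quench with Tris for an hour instead. Its primary amine consumes leftover tag, and you can keep both your triethylammonium bicarbonate buffer, or TEAB, and your acid.

Let's take the preparation in order. Coat the channels with 0.01% dodecyl maltoside for an hour, then rinse and dry them. Avoid albumin, which competes for the tag and can cost you most of your identifications. Digest without protease inhibitors. Because neat acetonitrile escapes through PDMS, deliver the TMT freshly prepared in 10% acetonitrile with 100 mM TEAB, and label for an hour.

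Each addition equals the current volume times the target concentration, divided by the difference between stock and target. Our 90 nL therefore takes 30 nL of 200 mM Tris, pH 8, to reach 50 mM. Shake for the full hour, because mixing alone can outlast the familiar fifteen-minute quench. Add 120 nL of 10% formic acid to reach 5%, and hold at 40 °C for 55 minutes. Notice that you need room for 240 nL. Then pool and desalt on C18.

The evidence against hydroxylamine is qualitative and comes from one platform, so photograph a blank run before spending oocytes. The chambers should stay clear after acidification. If they don't, omit the quencher and TEAB in turn. Add unlabeled peptide after a test quench, and increase the time or Tris concentration if it picks up tags. Finally, search with TMT as a variable modification and count fully labeled matches separately before you calculate any ratios.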